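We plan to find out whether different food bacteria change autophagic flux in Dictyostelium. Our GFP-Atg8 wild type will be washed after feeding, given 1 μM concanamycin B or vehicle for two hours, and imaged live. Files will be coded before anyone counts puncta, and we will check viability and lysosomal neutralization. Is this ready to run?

Biased counting is the usual concern, but your coded files take care of it.

What I would question is reading the entire response to one blocker as one pathway. Drugs often reach neighbouring processes, whose effects get folded into the answer. Platelet researchers meet this with GsMTx-4, which blocks force-sensitive channels but also a clot-promoting ATP receptor, making the channels seem more important than they are.

Your reporter can mark things besides autophagosomes, and two hours of concanamycin can alter counts without autophagy, probably through side effects. Extra puncta could make a diet appear to stimulate flux. Living cells with neutralized lysosomes would not exclude that.

Add a pilot with an atg1 knockout expressing the same reporter. For every diet, sample both strains with drug and vehicle at 30, 60, 90 and 120 minutes, aiming for 200 cells per group across three experiments. Your floor is the time when lysosomes are impaired and wild type consistently gains puncta. Your ceiling is when the knockout starts to respond. Use one intermediate time for all diets, even though longer would inhibit more completely.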